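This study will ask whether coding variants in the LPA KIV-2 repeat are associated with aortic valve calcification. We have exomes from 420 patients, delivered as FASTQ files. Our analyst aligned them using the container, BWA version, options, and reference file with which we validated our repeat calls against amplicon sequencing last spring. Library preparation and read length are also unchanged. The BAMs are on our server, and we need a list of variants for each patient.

We will extract directly from the existing BAMs. Remapping is needed when the initial genome alignment differs from the validated one, because it may divide reads differently between KIV-2 and its neighbors, and later realignment cannot repair that. Here, the raw reads went through the validated pipeline itself, so remapping would only repeat completed work. We will take reads from the strict region suited to each patient's KIV-2B status, retain multimappers, realign to one unit, and call variants down to about 1% for the association analysis.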